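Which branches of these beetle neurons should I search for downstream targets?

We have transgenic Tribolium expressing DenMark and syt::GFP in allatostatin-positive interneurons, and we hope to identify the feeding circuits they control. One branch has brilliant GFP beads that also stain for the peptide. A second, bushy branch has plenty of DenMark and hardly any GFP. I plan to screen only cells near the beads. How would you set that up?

Peptides travel in dense-core vesicles, classical transmitters occupy small clear ones, and syt::GFP can mainly follow the peptide pool. Your brilliant beads therefore do not show that you could detect clear-vesicle synapses on the bushy branch. Excluding it could lose real targets.

First trace single cells with a membrane label. Then compare nsyb::GFP with allatostatin staining on each branch. If the bushy branch has nsyb::GFP puncta without peptide, treat it as a candidate for both synaptic input and output, and include its neighbors in your screen. If both vesicle reporters are absent there, input is a reasonable assignment. Until you have tested both, its output is unresolved.

Confirm suspected output by serial-section immunogold electron microscopy, looking in identified profiles for clustered clear vesicles or a dense bar opposite a postsynaptic thickening. Peptide labeling misses many peptide-poor twigs, so a low count proves little.

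This reporter preference is inferred from staining in one Drosophila cell class. Comparing the markers yourself will show whether your beetle neurons behave similarly.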